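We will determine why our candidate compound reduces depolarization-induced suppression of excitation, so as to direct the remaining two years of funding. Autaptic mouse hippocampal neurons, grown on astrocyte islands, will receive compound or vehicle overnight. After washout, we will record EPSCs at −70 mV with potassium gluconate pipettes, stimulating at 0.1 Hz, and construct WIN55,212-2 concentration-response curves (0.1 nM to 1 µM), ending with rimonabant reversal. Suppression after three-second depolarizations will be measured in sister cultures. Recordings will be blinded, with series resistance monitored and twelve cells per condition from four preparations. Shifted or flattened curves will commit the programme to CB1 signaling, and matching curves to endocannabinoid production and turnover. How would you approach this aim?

Suppression in these neurons requires calcium entry, synthesis of 2-AG, its passage to the terminal past degrading enzymes, and activation of CB1 to reduce release. Applied WIN55,212-2 bypasses the early steps, which makes it a sensible dividing test. However, it also replaces the natural ligand with a chemically different one.

Receptor reserve could conceal a partial loss of CB1 at saturating WIN, but a full curve should reveal that as a rightward shift. Rundown could masquerade as inhibition during a long recording, but rimonabant reversal and series resistance monitoring address this. Washout might remove the compound's effect, although reduced suppression in identically washed sister cultures would show that it persists.

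The ligand substitution is more serious. A compound acting allosterically at CB1 can weaken the response to 2-AG while largely sparing WIN, although not every lab finds this separation. A lipophilic compound may also remain in membranes after washing. Suppression would then fall while the WIN curves matched, sending two years of funding toward production and turnover when the target was the receptor. Rimonabant would not expose this, because it confirms only that WIN acted through CB1. A shifted WIN curve is more informative, since it implicates the receptor or its downstream release machinery.

The aim should proceed with one addition, which is a 2-AG concentration-response curve under the same treatment and washout before matching WIN curves are allowed to decide anything. Preserved responses to both agonists would support a defect in endocannabinoid supply, including the calcium trigger. A weakened response to 2-AG alone could reflect either ligand-specific receptor modulation or faster breakdown, so that comparison should be repeated with monoacylglycerol lipase acutely inhibited. Rescue would favor turnover, while a persisting deficit would favor CB1. Ligand-specific action may not be the likeliest mechanism, but it is fairly certain that WIN alone cannot exclude it.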